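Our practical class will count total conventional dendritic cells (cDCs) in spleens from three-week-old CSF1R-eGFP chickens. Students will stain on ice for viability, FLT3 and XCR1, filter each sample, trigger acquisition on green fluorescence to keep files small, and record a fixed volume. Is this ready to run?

Your trigger makes one label the condition for being recorded. Labels often miss part of a population, which then looks smaller than it is. In the developing mouse cortex, for instance, small tracer injections leave the earliest-born neurons unmarked, so they get filed under another class by default.

Your unmarked cDCs wouldn't even enter the file. Counts would run low, and reanalysis couldn't rescue them.

Change the trigger first, because roughly a fifth of splenic cDCs in these birds have little or no eGFP, despite carrying just as much surface CSF1R. Trigger on forward scatter, keep all live singlets, and have students count the FLT3-high XCR1-positive cluster. They should view eGFP last. If that cluster has no dim or negative minority, look for a leftover green threshold or gate.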